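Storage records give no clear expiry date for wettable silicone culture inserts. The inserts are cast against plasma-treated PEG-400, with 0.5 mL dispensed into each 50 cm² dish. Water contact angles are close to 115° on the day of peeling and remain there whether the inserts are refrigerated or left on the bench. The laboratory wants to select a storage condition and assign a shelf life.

The first day's angle already matches bare PDMS, so these records cannot date a coating's decline. The PEG was 100 μm deep. Skins on more than about 50 μm transfer poorly, probably sinking because their folds find no support.

Prepare replacements over 20–30 μm. Plasma-activate and weigh the dish, add excess PEG, and drain it upside down at 35° under vacuum. Reweigh after an hour, adjusting the time to leave 0.11–0.17 g before treatment and casting. Restart storage testing with inserts that initially read 20° or lower.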